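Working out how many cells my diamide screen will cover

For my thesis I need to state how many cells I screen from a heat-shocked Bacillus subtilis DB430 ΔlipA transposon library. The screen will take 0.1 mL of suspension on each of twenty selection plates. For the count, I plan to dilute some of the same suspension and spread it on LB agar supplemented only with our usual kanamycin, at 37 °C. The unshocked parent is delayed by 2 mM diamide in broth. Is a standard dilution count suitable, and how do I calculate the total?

Your counting plates contain no diamide, so a standard dilution count is exactly right.

The trouble with this library arises when a broth dose of diamide is put into selection agar. Heat-shocked cells give no colonies there within 40 hours at a fifth of the 2 mM that only delays the unshocked parent in liquid, which is why selection plates are titrated with the real library and inoculum. Your count has no oxidant dose to transfer. It asks how many viable, kanamycin-resistant cells go onto the screen, and ordinary kanamycin plates measure that. Adding diamide would suppress the very cells you are trying to count.

Here is the procedure.

1. Mix the heat-shocked suspension well and take your sample when you spread the screen, so that it represents the cells being plated.

2. Make tenfold serial dilutions, for example by transferring 100 µL into 900 µL of LB. Mix each tube and change tips between steps.

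3. Spread 0.1 mL of several consecutive dilutions on your LB-kanamycin plates, in duplicate or triplicate.

4. Incubate at 37 °C until the colonies are easy to count, usually overnight.

5. Choose a dilution with roughly 30 to 300 colonies per plate, and average its replicates.

6. Divide that average by the volume spread and multiply by the dilution factor. This gives kanamycin-resistant colony-forming units per mL.

7. Multiply that concentration by the mL spread on each selection plate and by the number of selection plates.

Suppose you averaged 150 colonies from 0.1 mL of a ten-thousandfold dilution. That would mean 15 million colony-forming units per mL. Your twenty plates receive 2 mL altogether, so you would have screened 30 million cells.

Go ahead with the plain kanamycin plates as planned, multiply your measured concentration by 2 mL, and report the result as the number of cells screened.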